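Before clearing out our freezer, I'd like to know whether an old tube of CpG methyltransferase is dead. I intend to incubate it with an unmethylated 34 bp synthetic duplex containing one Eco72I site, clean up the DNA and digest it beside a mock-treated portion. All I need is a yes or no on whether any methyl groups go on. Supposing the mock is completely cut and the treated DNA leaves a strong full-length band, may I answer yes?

Yes, you may. Eco72I digests become harder to read when you need to know how much DNA is methylated on both strands. In short duplexes at 1.8 units per pmol for 16 hours, a site with a methyl group on either strand alone is partly cut, so the surviving band can mix singly and doubly methylated molecules. Estimating completeness then takes hemimethylated controls and a correction.

You are asking only whether any methylation occurs. A surviving molecule answers that equally well with one methyl group or two, so your ordinary comparison is the right experiment.

1. Split one annealed stock of the duplex in two. Using the same stock means that poor annealing can't explain survival in just one lane.
2. Incubate one portion with the old methyltransferase in its recommended buffer with fresh S-adenosylmethionine. Handle the other identically, leaving out the enzyme.
3. Clean up both in the same way and measure the recovered DNA, so that the digests receive equal amounts in the same buffer.
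4. Add 1.8 units of Eco72I per pmol, which is 9 units for 5 pmol, and leave both tubes at 37 °C for 16 hours.
5. Load them on a 20% polyacrylamide gel with 8 M urea, with a little undigested duplex to mark the full-length position.
6. Look at the mock lane first. It must be completely cut for survival in the other lane to count. If it isn't, repeat the digestion before judging the methyltransferase.
7. Look for full-length DNA in the treated lane. Product bands beneath it don't alter the answer, since you aren't claiming that the reaction went to completion.

There is no need to order methylated oligos or calculate a corrected fraction for this question. If a strong band survives beside a fully digested mock, record that the enzyme still methylates DNA and keep the tube.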